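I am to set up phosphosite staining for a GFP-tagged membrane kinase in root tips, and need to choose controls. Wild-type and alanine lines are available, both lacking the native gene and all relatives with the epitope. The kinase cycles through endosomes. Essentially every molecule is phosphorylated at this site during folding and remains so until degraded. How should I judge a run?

Stray signal from relatives would be the first worry, but they are absent here.

A state-specific probe on a travelling protein does make me pause, because it may see only a minority that lives apart from the bulk. Wild-type membranes can then stay dark, probably because the phosphorylated pool is brief and internal, while a recognised aspartate mimic stains through its permanent epitope.

That requires most membrane molecules to lack the phosphate. Mine carry it for life, so tagged and phosphorylated protein are the same population, wherever it travels.

I'll use untreated wild type as the positive and the alanine line as the negative, processed together and imaged at identical settings. A run passes when wild-type staining follows GFP and alanine staining doesn't.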